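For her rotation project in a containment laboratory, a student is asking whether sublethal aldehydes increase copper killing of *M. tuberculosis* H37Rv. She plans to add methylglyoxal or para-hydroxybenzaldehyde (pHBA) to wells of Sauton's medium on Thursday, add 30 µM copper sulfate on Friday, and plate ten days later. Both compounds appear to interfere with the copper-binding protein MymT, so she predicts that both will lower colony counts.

**Question 1. What should she expect from her plan, compared with copper alone?**

She should expect fewer survivors with pHBA and more with methylglyoxal. Timing can reverse an aldehyde's effect. Methylglyoxal sensitizes when added with copper but protects when added beforehand. pHBA sensitizes when added 24 hours ahead and seems to protect when added simultaneously. Sharing a target does not make the compounds suited to the same timetable, and moving both to Friday would simply risk missing the other one.

**Question 2. How should she set up the experiment?**

On Thursday, she should dilute washed, declumped cells to an OD580 of 0.08, at about 200 µL per well. The pHBA wells receive 1.2 mM pHBA, while the methylglyoxal wells wait untreated. On Friday, she adds copper and, at the same moment, gives those waiting wells freshly diluted methylglyoxal at a dose she has found nontoxic.

She should replace her single copper dose with a series around 30 µM, since partial killing varies from run to run. Each schedule needs untreated, copper-only and aldehyde-only controls held equally long in the medium. After ten days at 37°C, she plates from undiluted to about 10⁻⁶, so that a change in either direction is countable.

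**Question 3. How should she interpret the counts, and how far can she generalize?**

For each schedule and copper dose, she calculates I = log10(combination / aldehyde only) − log10(copper only / untreated). A value of −1 would mean tenfold lower survival than expected, whereas +1 would mean tenfold higher. The aldehyde must be harmless alone, copper must leave countable colonies, and the sign must recur in independent experiments. Empty plates supply only bounds.

Each conclusion applies to its stated schedule in culture and may not hold during infection. Protection has neither an established size nor a proven mechanism. To check it, or before dismissing any compound, she should run both schedules in parallel.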